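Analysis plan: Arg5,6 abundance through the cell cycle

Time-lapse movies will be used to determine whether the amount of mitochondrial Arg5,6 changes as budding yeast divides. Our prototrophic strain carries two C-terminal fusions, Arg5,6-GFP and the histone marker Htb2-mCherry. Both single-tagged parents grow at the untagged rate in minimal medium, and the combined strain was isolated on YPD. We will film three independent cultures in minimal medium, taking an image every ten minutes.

Healthy single-tagged parents are a poor guide mainly when both tags end up in one complex or assembly of pathway enzymes. C-terminal tags on Arg2 and Arg5,6, for example, can together produce an arginine requirement that neither produces alone. Here the second tag is on a nuclear histone, which shares no assembly, pathway or compartment with the mitochondrial enzyme. We will therefore accept the parents' growth as adequate support and proceed directly to filming.

We will segment cells from bright-field images, track each mother through complete cycles, and define anaphase as the frame in which the mCherry signal separates. GFP intensity will be corrected for background, autofluorescence and bleaching. We will sum mother and bud signals until division and report both total fluorescence and fluorescence per unit volume, so that simple growth is not mistaken for regulation.

Traces will be aligned at anaphase and averaged within each culture. The three cultures will serve as the replicates for estimating uncertainty. Because the precursor is cleaved, the GFP signal will be reported as the reductase product.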